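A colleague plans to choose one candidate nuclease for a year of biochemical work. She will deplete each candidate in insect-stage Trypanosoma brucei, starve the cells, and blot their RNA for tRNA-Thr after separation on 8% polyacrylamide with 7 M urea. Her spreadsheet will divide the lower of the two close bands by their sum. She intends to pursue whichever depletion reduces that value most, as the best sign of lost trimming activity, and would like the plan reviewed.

Change the numerator to the upper band, and check that assignment by its 3′ end before ranking anything. In these cells and on this gel, tRNA-Thr lacking CCA runs above the intact form, although it is three nucleotides shorter. Her spreadsheet therefore calculates the intact fraction. A depletion that blocks trimming would raise her value, so she would pass over the very enzyme she wants.

The check to reach for first is splint ligation. She should deacylate fed and starved control RNA with mild alkali, then run each with and without ligation to an adapter, using a splint that requires complete CCA. On a body-probed blot, the band that shifts has the tail. Should that prove inconclusive, she can check ligation efficiency and sequence the excised bands.

The upper band should also survive deacylation and give no signal with leader or trailer probes. This matters because a depletion could cause precursors to accumulate.

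She should then calculate trimmed/(trimmed + intact), excluding halves, and pursue the candidate whose depletion lowers that fraction most relative to the starved control.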